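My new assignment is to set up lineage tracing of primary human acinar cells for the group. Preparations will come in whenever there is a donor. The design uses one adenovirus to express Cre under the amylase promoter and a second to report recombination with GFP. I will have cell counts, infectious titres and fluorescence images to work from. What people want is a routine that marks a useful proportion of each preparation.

What has to be true for a cell to get marked? Its amylase promoter must still be on once the vectors are inside. That bothers me, because amylase expression collapses by orders of magnitude over days at 37°C. Simply infecting for longer in the incubator uses up the activity I depend on.

I can pause that decline at 4°C, where adenovirus still transduces. The pause has to include a whole night with virus, as three cold hours wouldn't dependably help.

My routine will therefore start on isolation day with PBS-washed clusters in cold Advanced RPMI, containing antibiotics and no serum. Each vector goes in at 100 infectious units per cell. After overnight refrigeration, I'll remove free virus, supply 5% fetal bovine serum and move to 37°C so that protein can be made. Five days on, I'll score GFP against nuclei, anticipating up to about 30%.

This isn't widely validated, so I'll split the first donor between cold and warm nights. I also need to confirm acinar specificity early, because the drift towards CK19 and SOX9 resumes with warming. I won't assume it carries over to other promoters or cell types.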